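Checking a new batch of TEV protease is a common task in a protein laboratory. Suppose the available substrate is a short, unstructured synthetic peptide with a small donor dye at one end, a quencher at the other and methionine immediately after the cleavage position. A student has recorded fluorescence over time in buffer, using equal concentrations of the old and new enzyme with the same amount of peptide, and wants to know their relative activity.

The standard comparison of initial rates is appropriate. Methionine at this position can nearly abolish cleavage in cells when a neighboring folded domain already slows the reaction, and such constructs call for glycine and a charged spacer. An unstructured peptide has no domain to obstruct the enzyme, so ordinary in vitro specificity applies. Subtract the enzyme-free blank, fit the early linear part of each trace, and divide the slope for the new batch by that for the old. The quotient is the relative activity, and the substrate needs no alteration.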